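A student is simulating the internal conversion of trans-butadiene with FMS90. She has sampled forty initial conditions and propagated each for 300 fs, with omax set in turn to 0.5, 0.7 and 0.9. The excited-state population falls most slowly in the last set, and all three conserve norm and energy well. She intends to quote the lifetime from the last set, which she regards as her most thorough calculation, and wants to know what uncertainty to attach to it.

The telling detail is that the decay slowed when omax reached 0.9. FMS90 uses this one number twice. At the spawning point, it requires |S(parent, child)| > omax, where S is the overlap between basis functions. After propagating the child back to the time spawning mode began, it requires |S(child, existing)| < omax. Raising omax therefore relaxes the second test while tightening the first, and does not converge the basis. Near 0.9, useful children are rejected for differing from their parents. Near 0.1, they are rejected as duplicates. Either loss can hold population in the excited state, while norm and energy remain well conserved.

The student should proceed as follows.

1. Report the lifetime at an omax between 0.4 and 0.6, here 0.5. The slower decay at 0.9 is a probable artifact and does not belong in the error bar.
2. Repeat the same initial conditions at 0.4 and 0.6. If the populations differ, count the accepted spawns and determine which test rejects the rest. If the source can be edited, vary the two criteria separately.
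3. Plot the nonadiabatic coupling magnitude along a few pilot runs with a low coupling threshold, csthresh. Then set it to trigger spawning at the onset of each peak. This choice deserves particular care, because it can affect the populations more than omax does. It also converges as it is lowered.
4. Keep poptospawn, the minimum population needed to spawn, at 0.01 or below. Values above about 0.1 can trap population.
5. Retain the standard optimized Gaussian widths. The time step, regularization threshold and overlap screening threshold matter little near their defaults.

The recommended omax range is empirical and rests on limited evidence. Stability within it does not establish accuracy, which requires comparison with exact quantum dynamics where that is affordable.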